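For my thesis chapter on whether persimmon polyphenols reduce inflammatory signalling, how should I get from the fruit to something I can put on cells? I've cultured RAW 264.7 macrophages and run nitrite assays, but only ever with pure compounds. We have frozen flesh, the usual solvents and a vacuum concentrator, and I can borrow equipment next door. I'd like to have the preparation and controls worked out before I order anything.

I'd make an aqueous acetone extract, remove the sugars on a C18 cartridge and dose the cells from a DMSO stock. Record the cultivar, ripeness and any deastringency treatment first, because these largely determine how much tannin is extractable.

Freeze-dry and grind about 50 g of flesh, or homogenise it frozen if next door has no dryer. Extract twice with 70% acetone, using 10 mL per gram of powder and 15 minutes of cool sonication. Centrifuge, pool and evaporate the acetone below 35 °C, checking that your concentrator is solvent rated. Load the aqueous remainder in portions onto conditioned 5 g C18 cartridges, wash with water and elute with methanol, then 70% acetone for the larger tannins. Dry, weigh and dissolve at 100 mg/mL in DMSO, or as high as solubility allows, and store aliquots at −80 °C. Prepare three independent batches and a no-fruit blank, and characterise them by Folin and ideally HPLC.

Start with 3 to 100 µg/mL, keeping DMSO at 0.1% throughout. Pretreat for an hour, add 100 ng/mL LPS and measure nitrite after 18 to 24 hours. Include vehicle with and without LPS, the process blank, dexamethasone at about 1 µM, and extract without LPS to reveal stimulation by endotoxin or the extract itself. Check for cloudiness, since persimmon tannins precipitate serum proteins.

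Measure viability at every dose by ATP assay or cell counting, because polyphenols can reduce MTT directly. Also spike nitrite into cell-free medium containing extract to check for Griess interference. Tannins can bind LPS, so confirm any effect with the extract washed off before stimulation. To claim an effect on signalling, add IκBα degradation or p65 translocation at 15 to 60 minutes.

Order the cartridges, Folin reagent, gallic acid, dexamethasone and viability assay first, and leave the antibodies until a pilot shows lower nitrite in healthy cells.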